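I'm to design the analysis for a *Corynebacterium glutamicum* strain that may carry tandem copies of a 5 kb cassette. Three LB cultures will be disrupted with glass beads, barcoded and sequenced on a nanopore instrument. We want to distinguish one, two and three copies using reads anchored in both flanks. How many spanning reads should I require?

This counts only molecules that survive whole, after a step harsh enough to smash cell walls. Long molecules suffer most from such treatment, so the survivors favour short variants. With fragments of 2–8 kb, I could see single copies and miss every 15 kb array, whatever threshold I set.

Gentler lysis has to come first, and detergent by itself fails here. Zymolyase with detergents can free about 20 kb DNA despite the absence of yeast glucan, possibly because it contains protease too.

For each 25 ml culture, I'll use 30 units of Zymolyase 100T in 2 ml of the complete salt, EDTA and RNase buffer, containing 5 mM DTT and 2% each of SDS, Triton X-100 and Tween-80. After 30 minutes at 50°C and 3 hours at 37°C, I'll purify gently. Long extracts don't guarantee long reads, so I'll set the threshold only after confirming that reads regularly exceed 15 kb.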